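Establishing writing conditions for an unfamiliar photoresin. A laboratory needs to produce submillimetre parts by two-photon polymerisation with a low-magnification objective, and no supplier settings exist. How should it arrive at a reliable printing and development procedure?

Establish development first, then map the exposure window and layer spacing, and confirm them on the real part.

1. Check that the resin is clear at the laser wavelength and that its initiator absorbs near half that wavelength. Unless it is known to be safe for the objective, print through a coverslip.
2. Find a solvent that dissolves liquid resin but leaves a UV-cured drop intact. Try PGMEA or isopropanol for acrylates, and water for hydrogels.
3. Use clean glass, methacrylate-silanised for acrylates, and start printing slightly below its surface.
4. Print a grid of 100 µm blocks and bridges, varying power in 10% steps at three speeds, such as 25, 50 and 100 mm/s. For a 10x objective, start near 1 µm hatching and 3 to 5 µm layers.
5. Choose a dose midway between soft or missing parts and bubbling. If there is no window, try closer layers, slow down or change the initiator.
6. Develop in two fresh baths, initially for 10 minutes each, then rinse. Extend this if pores remain blocked, and inspect while wet to distinguish printing faults from drying damage.
7. Sweep layer spacing on full-height blocks, down to below a tenth of a single layer's height. Overlapping layers can still fail in development, probably because their margins cure weakly, and extra dose may not help. Keep the widest spacing that reliably develops intact near design height, then save time through scan speed.
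8. Print the full part, since bulk regions overheat more readily. Fix the post-cure, measure shrinkage and compensate in the design.

Accept the procedure once three separate runs meet tolerance, and record the resin lot, age and measured laser power. A small test grid on each later slide will reveal drift.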